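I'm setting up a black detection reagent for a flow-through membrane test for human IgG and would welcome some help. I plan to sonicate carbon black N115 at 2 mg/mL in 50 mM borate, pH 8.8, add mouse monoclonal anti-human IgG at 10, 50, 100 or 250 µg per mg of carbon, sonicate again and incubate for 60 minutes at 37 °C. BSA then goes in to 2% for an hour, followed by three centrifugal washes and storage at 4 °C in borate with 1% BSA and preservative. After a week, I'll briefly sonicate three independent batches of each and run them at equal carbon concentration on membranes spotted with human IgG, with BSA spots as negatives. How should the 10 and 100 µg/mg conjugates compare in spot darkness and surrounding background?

Carbon black adsorbs protein onto its hydrophobic surface. Antibody supplies the binding sites, while any adsorbed protein helps keep particles apart. N115 can hold roughly a few hundred micrograms of IgG per milligram, so 10 µg/mg leaves it mostly bare. That could allow clumping, but your BSA step supplies about 10 mg of protein per milligram of carbon, ample to cover the remainder. Storage in BSA maintains that coating, and the final sonication should disperse loose clusters.

Expect clearly darker IgG spots with 100 µg/mg, because more particles carry usable antibody, though not necessarily tenfold darker. Both conjugates should leave similarly pale surrounding membrane and essentially blank BSA spots.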